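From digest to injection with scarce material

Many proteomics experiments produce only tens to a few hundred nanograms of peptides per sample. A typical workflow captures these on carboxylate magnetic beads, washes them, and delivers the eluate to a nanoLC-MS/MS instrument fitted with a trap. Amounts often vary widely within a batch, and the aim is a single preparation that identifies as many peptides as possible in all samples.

An experienced eye goes to the smallest input, because it determines which carrier is safe. Omitting a carrier loses peptides, yet SDS, acceptable at 5% with 250 ng, cuts identifications roughly fourfold at 1% with 10 ng. Mixed polyethylene glycols at 0.01–0.1% suit the whole range and can turn the loss into a net gain.

Begin by supplementing 14.25 µL of digest with 0.75 µL of 2% aqueous PEG (equal parts 200, 400, 600, 3000, 4000 and 8000). Mix with 6 µL of washed 1:1 hydrophilic and hydrophobic beads (50 µg/µL) and 399 µL acetonitrile. Bind for 5 minutes, separate magnetically for 2, and retain the beads. Follow two 500 µL acetonitrile washes with two 54 µL elutions in 2% acetonitrile. Clear the combined eluate at 20,000 × g for 10 minutes, concentrate, and acidify, including 0.001% PEG 20,000 in the final solution.

The evidence is narrow and does not establish a benefit without a trap. Verify it locally using triplicates of 0, 0.01 and 0.1% PEG, with unprocessed clean digest as the benchmark.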